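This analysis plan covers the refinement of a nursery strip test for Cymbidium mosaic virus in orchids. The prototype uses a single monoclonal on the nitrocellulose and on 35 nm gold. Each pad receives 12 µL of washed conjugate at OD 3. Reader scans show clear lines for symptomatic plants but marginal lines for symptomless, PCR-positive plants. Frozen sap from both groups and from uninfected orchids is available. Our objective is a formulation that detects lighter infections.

The usual first move would be to coat the gold more heavily and dispense more of it. We will not assume that either helps. The detector binds virus during the whole migration, whereas the test line has only moments to bind the same epitope. Either increase could leave too few capture sites, even with washed conjugate and a repetitive viral coat.

Support for this mechanism is thin, and experience varies between labs. The optimum may be near OD 0.5, or signal may rise until background intervenes at OD 4–6. We will therefore measure the direction for this assay.

**Conjugates.** We will titrate antibody onto OD 1 gold and add salt. The minimum stabilizing loading will be the least that holds A540/A620 near the unaggregated value of about 3. Batches at 0.5, 1, 1.5 and 2 times this amount will be blocked, washed and scanned for aggregation.

**Design.** Each batch will be dispensed at OD 0.5, 1, 2, 4, 6 and 8 in 12 µL, with the prototype run alongside. We will add loadings if needed to bracket the prototype. Every combination will receive weakly positive, strongly positive and uninfected sap in triplicate.

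**Primary analysis.** Line intensity and background will be plotted over loading and OD jointly. Combinations that aggregate or give unclean blanks will be excluded, and the strongest remaining weak-positive line will decide the formulation. A winner on the boundary will prompt a wider grid.

**Interpretation.** Fading with increasing detector at constant antigen will suggest epitope masking. Strengthening on sap dilution will instead suggest antigen excess or matrix interference.

**Confirmation.** If lines remain marginal, we will try more capture antibody and another running buffer. We will claim a lower detection limit only if replicated serial dilutions in uninfected sap show that the final formulation outperforms the prototype.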